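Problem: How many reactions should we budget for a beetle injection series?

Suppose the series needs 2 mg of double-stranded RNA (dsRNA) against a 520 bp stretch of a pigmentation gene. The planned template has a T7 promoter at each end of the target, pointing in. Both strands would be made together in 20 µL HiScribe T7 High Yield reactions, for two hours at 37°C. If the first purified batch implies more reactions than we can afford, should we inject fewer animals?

Rebuild the template before cutting animals. In these one-tube T7 reactions, outward-facing promoters, each with its own target copy, give about three to seven times more dsRNA than your inward-facing pair.

Assemble, left to right: three leftward-stopping terminators (T7, rrnB T1, T7), target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target in the same orientation, three rightward-stopping terminators. Confirm both copies and linearize in the backbone.

Transcribe 250 fmol per reaction, add 2 U of TURBO DNase for 20 minutes at 37°C, trim the single-stranded tails with RNase T1, and purify. Check the length on a native gel. Micrograms recovered equal A260 × 46.52 × dilution factor × volume in mL.

A user asks, "What's wrong with the old layout, and would the fix change depending on the answer?"

The polymerases might collide, or unbalanced or poorly paired strands might be lost in cleanup. You get the gain whichever it is. Rebuild, then divide 2,000 µg by the new yield per reaction and order that many, rounded up.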